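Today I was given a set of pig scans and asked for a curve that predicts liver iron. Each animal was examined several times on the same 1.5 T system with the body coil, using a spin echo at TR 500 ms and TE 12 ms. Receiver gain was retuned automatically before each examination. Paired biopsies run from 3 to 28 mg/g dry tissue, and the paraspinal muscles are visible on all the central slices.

I will divide each liver mean by the muscle mean from the same slice before fitting anything. That puts the examinations on a common scale.

There are times when this division costs precision. If gain, coil and scaling are all held constant, there is little to cancel, and muscle contributes its own scatter, particularly with short TR and moderate iron. But these scans had their gain reset every time. An unchanged liver could look brighter or darker from one visit to the next, and a raw-intensity curve would read that as iron. Gain multiplies both tissues equally, so the conventional ratio removes it.

For the readings, I need roughly 10 × 10 mm of homogeneous liver on a central slice, with no vessels or artifacts, and an equal area of paraspinal muscle. I will call the quotient of their means R.

My model is ln(iron) = a + b × R, with R left untransformed. I expect a downward slope, and predictions will come from exp(a + b × R). Visits from one pig are related, so I will use a mixed model with pig as a random effect and allow the residual spread to vary with R.

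To see how well it works, I will inspect residuals across the biopsy range instead of relying on a rank correlation. Then I will drop one pig completely, refit, predict its biopsies and cycle through the rest. Plotting those errors as percentages will give a fairer picture than the original fit.

I will also request phantom checks to watch for scanner drift. My handover note will say that ratios can still differ between scanners, and that surface coils, fibrotic livers or patients would each require fresh validation. For this dataset, I can proceed with the ordinary muscle-referenced calibration.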